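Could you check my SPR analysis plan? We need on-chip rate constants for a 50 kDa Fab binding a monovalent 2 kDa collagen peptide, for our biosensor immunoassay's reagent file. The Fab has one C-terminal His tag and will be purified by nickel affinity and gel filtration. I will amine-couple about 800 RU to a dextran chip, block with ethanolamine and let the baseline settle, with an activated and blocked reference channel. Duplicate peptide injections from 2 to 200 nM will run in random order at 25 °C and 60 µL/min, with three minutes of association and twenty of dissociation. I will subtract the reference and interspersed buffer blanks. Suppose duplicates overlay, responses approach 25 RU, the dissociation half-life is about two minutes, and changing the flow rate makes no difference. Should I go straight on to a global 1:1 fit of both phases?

With 800 RU of a 50 kDa Fab, a 2 kDa peptide should give at most about 32 RU. A response approaching 25 RU is roughly 80% of that, which is reasonable for one site per Fab with some activity lost during coupling. Collagen-like sequences can form triple helices, but a short monovalent peptide at nanomolar concentrations is unlikely to, and the response gives no hint of a heavier species. Even an occasional Fab dimer would not create avidity, because each peptide binds only one site.

A two-minute half-life corresponds to a dissociation rate constant near 0.006 per second. Twenty minutes is ten half-lives, so the surface should clear between injections without regeneration. Reaching most of the theoretical capacity by 200 nM also suggests an affinity of a few tens of nanomolar or tighter. Your upper concentrations should therefore show clear curvature within three minutes, and the lower ones need not reach equilibrium for a kinetic fit.

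Could delivery to the surface, or rebinding within the dextran, be setting those rates? A small peptide diffuses quickly, and the lack of any flow dependence argues against a meaningful transport effect. Drift deserves thought with a signal this small, but the Fab is covalently attached, so its His tag plays no part in holding it there. A settled baseline, reference subtraction and interspersed blanks should handle what remains, and overlapping duplicates in random order argue against carryover or a decaying surface.

Random amine coupling could leave some Fab molecules with altered kinetics. Nothing you describe points to that, and the fit itself is where a substantial second population would show. Any uniform difference from solution behaviour matters little, since you want on-chip constants.

Yes, go straight to the global 1:1 fit of both phases, sharing both rate constants and the maximum response across concentrations. Look over the residuals for systematic curvature before filing the values as on-chip constants at 25 °C. I would be surprised if you needed a more elaborate model.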